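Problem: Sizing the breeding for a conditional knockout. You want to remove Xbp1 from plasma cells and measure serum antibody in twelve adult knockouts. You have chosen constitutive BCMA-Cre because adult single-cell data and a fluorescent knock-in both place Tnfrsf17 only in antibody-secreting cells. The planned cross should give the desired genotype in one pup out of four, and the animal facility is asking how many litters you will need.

Hold the cage request, and plan on the assumption that this driver may delete Xbp1 throughout the body. Tnfrsf17 is transcribed briefly at the 4-cell and early 8-cell stages, and constitutive BCMA-Cre can label the entire mouse. Adult data and direct reporters show recent expression, whereas a deletion passes to every descendant cell. Because embryos need Xbp1, you might recover few or no knockouts, and antibody changes in survivors could not be assigned to plasma cells alone.

Work through these steps for this driver or any replacement.

1. Look up the driver gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implanting and early post-implantation embryos. Read each stage separately. Tnfrsf17 is already off in blastocysts, while other loci fire later.

2. If you find early transcripts, allow for widespread or mosaic deletion. They are a warning rather than proof, since no expression threshold for recombination is known. Constitutive Blimp1-Cre is not a plasma-cell-restricted substitute.

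3. Breed one litter with a lox-STOP-lox reporter before expanding. Compare blood and a non-lymphoid organ between carriers and Cre-negative reporter littermates. Broad labeling confined to carriers suggests embryonic activity. Labeling without inherited Cre suggests parental germline recombination or maternal carryover.

4. Test non-lymphoid DNA for the deleted Xbp1 allele in heterozygous floxed Cre carriers. The evidence for ubiquitous labeling is limited to one line with one sensitive reporter, and your allele may recombine less readily.

5. For restricted deletion, consider CreERT2 induced in adults, and validate it alongside uninduced controls. If you only need to identify the cells, use the direct reporter.

Calculate litter numbers from Mendelian ratios once the driver has passed these checks.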